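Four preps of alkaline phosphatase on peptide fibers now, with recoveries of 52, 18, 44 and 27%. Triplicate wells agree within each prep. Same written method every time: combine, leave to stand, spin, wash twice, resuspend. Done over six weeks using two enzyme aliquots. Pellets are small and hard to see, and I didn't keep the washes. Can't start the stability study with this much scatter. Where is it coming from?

My best bet is that you're losing a variable share of the pellet during washing. Tight triplicates put the scatter between preps, and you have three chances to remove fibers you can barely see. Losing 10% per spin leaves 73%, while losing 35% leaves 27%, which is about the fold spread you have.

These are the causes I'd consider, in order:

- Fibers are being aspirated or aren't fully pelleting. Use low-binding tubes with the hinges facing outward, spin at about 16,000 g for 15 minutes (fine fibers may need an ultracentrifuge), and leave a fixed small volume behind.
- Assembly or binding differs between preps. Fix the peptide stock's age, concentration and pH, and give "leave to stand" a set time and temperature. Some peptides partly assemble even as stored powder, leaving a variable share of free monomer, which can inhibit some enzymes. Let the fibers finish forming, then pellet and resuspend them in fresh buffer before adding enzyme.
- The enzyme aliquots differ or have aged. Check whether 52 and 44 came from one and 18 and 27 from the other, or whether recovery fell with date. Use single-use aliquots and calculate recovery against free enzyme assayed that day.
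- The buffers are costing you activity. Phosphate inhibits this enzyme and chelators strip its metals, so use Tris with 1 mM magnesium chloride and about 10 micromolar zinc.

To separate these, run three preps side by side from one enzyme aliquot and one fiber batch. Assay the input, the whole mixture before spinning, the supernatant, both washes and the final suspension. Respin part of each supernatant and wash harder. Activity that sediments means lost fibers, while activity that stays soluble suggests unbound enzyme. A drop before the first spin points to inhibition or restricted substrate access. If all three preps agree, look to stocks and timing for the earlier scatter, and check whether freshly dissolved peptide inhibits your enzyme more than the same amount of washed fibers.

Should the pellets remain troublesome, scale up threefold or wash on a low-binding 0.2 micron spin filter, checking that it retains fibers and passes free enzyme. I'd start the stability study once preps agree within about 15%, normalizing each to its own day-zero activity.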